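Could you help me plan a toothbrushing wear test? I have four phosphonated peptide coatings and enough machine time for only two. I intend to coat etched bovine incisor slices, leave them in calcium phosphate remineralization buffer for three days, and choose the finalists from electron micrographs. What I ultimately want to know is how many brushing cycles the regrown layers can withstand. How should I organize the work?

Your shortlist could exclude the best candidate. Two related peptides that direct ordered repair in artificial saliva look as disordered as uncoated bovine enamel after three days in buffer. The cause is unresolved, and yours may behave likewise. Grow the layers for six days at 37 °C in commercial artificial saliva, renewed daily, alongside uncoated and unmodified-peptide controls. Examine cross-sections by electron microscopy, and compare nanoindentation hardness with etched-only and sound enamel. Send the two coatings that most clearly beat the controls on order and hardness to the brushing machine, using slices grown the same way.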